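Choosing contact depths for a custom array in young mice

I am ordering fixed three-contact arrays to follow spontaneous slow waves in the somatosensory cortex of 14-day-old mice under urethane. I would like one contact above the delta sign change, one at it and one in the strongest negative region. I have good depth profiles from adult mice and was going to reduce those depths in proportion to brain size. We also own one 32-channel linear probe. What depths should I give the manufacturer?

Measure the profile in mice of that age before ordering. The reversal depends on which synaptic currents dominate, and brain size cannot tell you that.

Rat hindlimb S1 under urethane shows the difficulty. Adult delta reverses near 400 µm and is most negative in layer V. At days 14–16, it reverses gradually around 750–900 µm, in layers IV–V, and is most negative in layer VI. The layers are already about adult thickness, but middle-layer sinks are immature and a deep generator dominates. Scaling down moves the contacts in the wrong direction.

That evidence comes from few rats and one area, so treat a deeper reversal in your mice as a possibility to test, and do not copy the rat depths.

1. Record several 14-day-old mice in your intended area and anaesthetic conditions, with the probe spanning the cortex. Reference to a neck wire, because a nearby reference distorts the landmarks.
2. Measure every contact's depth from the pia and compute its delta power as mean squared voltage at 0.5–3 Hz.
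3. Locate the power trough and check that simultaneous waves above and below it have opposite signs. Take the median depth across mice and record the spread.
4. Mark the tracks and identify layers in sections. Correct each histological depth by dividing by √(area after processing/area before).
5. Where the profile is doubtful, compute current source density, proportional to −[V(z+h) − 2V(z) + V(z−h)]/h², for voltage V, depth z and spacing h. Mainly deep sinks would match the juvenile rat pattern.

Order the middle contact at your median reversal, the upper one in the reliably positive zone and the lower one where negativity is strongest within cortex. Allow for weak signals, a broad minimum and possibly no distinct deep peak. If the reversal varies widely between pups, add contacts around it, since a single fixed depth will often miss it.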